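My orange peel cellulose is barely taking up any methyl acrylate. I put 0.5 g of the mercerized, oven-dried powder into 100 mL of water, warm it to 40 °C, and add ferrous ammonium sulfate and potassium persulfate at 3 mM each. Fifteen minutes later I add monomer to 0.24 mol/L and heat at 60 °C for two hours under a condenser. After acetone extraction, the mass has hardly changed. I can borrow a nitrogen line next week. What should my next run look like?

Give the powder 24 hours of slow stirring in its 100 mL of water at room temperature, then run your recipe in that same water, in the hood. At present it meets the reagents only minutes after being wetted. Drying probably closes the pores that lead to the grafting sites, and reswelling can turn a negligible mass gain into one approaching the fiber's own weight.

The nitrogen can wait, since excluding air is unlikely to help with this initiator under a condenser. Keep the iron equimolar too, as lowering it may cost you yield.

The evidence behind this is narrow, so run soaked and unsoaked portions in replicate. Wash each, Soxhlet-extract with acetone for 72 hours, dry, and verify that further extraction removes nothing. Percent grafting is the dry mass gained divided by the starting dry mass, times 100. The 1735 cm⁻¹ band should also grow relative to your starting powder.

Extend the soak until the gain stops rising. If it remains poor, check the actual liquid temperature, the persulfate and the heating time before borrowing that line.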